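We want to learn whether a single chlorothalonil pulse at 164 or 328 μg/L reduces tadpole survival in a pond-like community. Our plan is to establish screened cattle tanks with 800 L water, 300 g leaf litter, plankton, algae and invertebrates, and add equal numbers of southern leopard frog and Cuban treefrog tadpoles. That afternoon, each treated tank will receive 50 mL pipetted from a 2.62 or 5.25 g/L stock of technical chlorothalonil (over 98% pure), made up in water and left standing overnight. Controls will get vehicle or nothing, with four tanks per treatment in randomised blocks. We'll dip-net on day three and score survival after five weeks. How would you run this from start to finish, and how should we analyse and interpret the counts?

A chlorothalonil crystal in this stock meets water that can dissolve only about 0.8 mg/L, thousands of times less than intended. Overnight, almost all the powder settles or clings to the vessel. The pipette then draws the same saturated solution from either stock, delivering roughly 40 µg per tank. Tadpoles experience about 0.05 µg/L plus stray particles, and sorption to litter lowers that further. Survival would probably match controls, falsely suggesting safety.

Make the stocks in acetone instead, delivering 131 or 262 mg in 50 mL, with acetone-only and untreated controls. The resulting 0.006% solvent is far below lethal levels. Let communities establish for several weeks, stock counted, stage-matched tadpoles, and disperse each dose with gentle mixing. Measure concentrations shortly afterwards and over the following days, along with oxygen. Standardise day-three netting, return the animals, and treat catches as an index, since poisoning alters catchability. Collect metamorphs throughout, counting them as survivors, and drain the tanks for the final census.

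Analyse survivors out of those stocked for each species using a binomial model with treatment, block and tank-level overdispersion, comparing doses with the solvent control. With exposure verified, lower survival shows the pulse's combined direct and food-web effect.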